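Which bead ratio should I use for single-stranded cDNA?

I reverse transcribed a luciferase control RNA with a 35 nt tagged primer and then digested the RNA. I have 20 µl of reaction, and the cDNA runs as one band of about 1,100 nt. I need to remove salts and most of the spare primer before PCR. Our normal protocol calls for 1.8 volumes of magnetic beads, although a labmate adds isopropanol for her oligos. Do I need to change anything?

Your normal protocol is fine. What decides this is the length of the shortest strand you want to keep, and yours is about 1,100 nt.

Your labmate's precaution applies to single strands of roughly 20–70 nt, whose binding falls sharply as they get shorter. At 7.5% PEG, something the size of your primer needs around 50% isopropanol just to reach half recovery. If you wanted the primer back, you would have to set that concentration carefully. Your cDNA is far above that range, and the PEG and salt in the bead suspension are enough to bind it. Adding a lot of isopropanol would only encourage the primer to come along.

Mix 36 µl of resuspended beads into the 20 µl reaction and leave it for five minutes. Put the tube on the magnet and discard the cleared liquid, which holds most of the primer. Rinse the pellet twice with fresh 80% ethanol, let it dry briefly, and elute in 20 µl of water or dilute Tris. Then set up your PCR as planned.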